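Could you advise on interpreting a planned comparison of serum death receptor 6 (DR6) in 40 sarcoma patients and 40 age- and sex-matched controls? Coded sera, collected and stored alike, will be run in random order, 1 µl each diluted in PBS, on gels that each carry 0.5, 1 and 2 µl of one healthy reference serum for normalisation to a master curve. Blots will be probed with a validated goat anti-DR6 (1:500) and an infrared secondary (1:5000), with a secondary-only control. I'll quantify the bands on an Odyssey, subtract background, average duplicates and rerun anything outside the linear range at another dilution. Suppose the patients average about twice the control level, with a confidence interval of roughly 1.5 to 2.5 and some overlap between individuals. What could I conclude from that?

Transfer and staining vary between blots, but each gel carries the same reference series, so gel-wide differences largely cancel. Remaining lane errors would have to favour patients systematically to produce a twofold difference. With coded samples in random order, they should mainly add scatter, which the interval already reflects.

The calibration differs from the samples in one respect: increasing reference volume raises albumin and other proteins along with DR6, whereas test lanes contain a fixed serum volume. Crowding could flatten the curve and distort the fold change, but a serious effect should show as poor proportionality across the standards, and out-of-range samples are rerun. The reference donor's own DR6 level cancels in the ratio.

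Patients might also have more immunoglobulin, which would not cancel if the secondary recognised it. That signal would need to rival the DR6 band, and the secondary-only control would reveal it.

The result would support the conclusion that mean serum DR6 is about twice as high in these sarcoma patients as in matched controls, plausibly 1.5 to 2.5 times. Individual overlap is compatible with that real group difference. Diagnostic accuracy, specificity for sarcoma and a tumour origin for the protein would each need separate evidence.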